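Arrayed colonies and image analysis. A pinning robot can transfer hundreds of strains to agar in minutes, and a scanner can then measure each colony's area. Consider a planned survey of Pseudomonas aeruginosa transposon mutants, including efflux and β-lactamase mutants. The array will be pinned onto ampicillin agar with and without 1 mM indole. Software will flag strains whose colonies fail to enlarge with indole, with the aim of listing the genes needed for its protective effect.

Treat every flagged strain as a candidate for retesting with both less and more indole. On ampicillin agar, P. aeruginosa mutants lacking oprM, mexB or ampC lose protection at one indole concentration and are protected at another. Repeated pinning at 1 mM cannot expose this, however precise the scanner. The efflux mutants need less indole than the parent, while some other ampicillin-sensitive mutants need more, so search in both directions.

Begin with one flagged mutant and the parent, using colony counts.

1. Without indole, find an ampicillin dose for each that reduces counts strongly and about equally, leaving countable colonies.

2. Spot serial dilutions on LB agar containing 0, 0.25, 1 or 2 mM indole, with and without ampicillin. Enclose each concentration separately, because indole vapour protects the related P. putida.

3. After 24 hours, divide the dilution-corrected count with ampicillin by the count without it at each concentration. Record empty spots as detection limits. Protection is a fraction reproducibly above that strain's zero-indole fraction.

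4. Grow survivors in plain LB for 24 hours and retest without indole. A lasting gain suggests stable resistance instead.

Lower the indole if it impairs growth by itself, and repair the assay if the parent is unprotected. If only the parent responds, add 0.05, 0.1 and 0.5 mM.

Protection that returns at 1 mM makes the original ampicillin dose the likely culprit, so match inhibition for the other flagged strains. Protection that returns only elsewhere means every flagged strain needs an indole series. In either case the gene is not strictly required, though it may contribute.

List a gene as required within the tested range only when protection stays absent throughout and restoring the gene recovers it. Label flags you have not followed up "protection not detected at 1 mM."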